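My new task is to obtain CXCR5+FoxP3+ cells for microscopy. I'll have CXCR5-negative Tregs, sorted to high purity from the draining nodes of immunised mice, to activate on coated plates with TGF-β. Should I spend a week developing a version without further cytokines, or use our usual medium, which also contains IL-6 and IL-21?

Overgrowth by conventional T cells would be most people's worry, but the high-purity sort makes that unlikely.

What catches my eye is using a stimulus for one marker while needing to retain another. That backfires if the retained marker is still easily reversed. Naive cells given TGF-β acquire both FoxP3 and CXCR5 without further cytokines, and IL-6 plus IL-21 wipes out their newly made FoxP3.

My cells, however, became Tregs in the animal. Tregs from immunised mice are known to keep FoxP3 and gain CXCR5 under exactly this combination. There is no reason to spend the week. I'll use the usual TGF-β, IL-6 and IL-21 medium and collect the double-positives.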